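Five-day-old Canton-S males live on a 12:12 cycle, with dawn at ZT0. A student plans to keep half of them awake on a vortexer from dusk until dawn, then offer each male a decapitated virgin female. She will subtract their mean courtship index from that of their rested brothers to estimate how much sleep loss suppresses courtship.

Model her difference as D = S(window, end time) + M(total shaking, end time), where S reflects sleep loss and M mechanical stress.

First make D detectable. Expect almost nothing after ZT12-ZT0, a reduction after ZT16-ZT4, and severe impairment after ZT12-ZT4. These expectations come from one strain, so pilot them.

Then cancel M. Total shaking equals window length times fraction shaken, and 16 × 15/60 = 8 × 30/60. Therefore compare ZT12-ZT4 at 15 seconds per minute against ZT20-ZT4 at 30. Under this model, subtracting their deficits leaves the effect of additional sleep loss.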